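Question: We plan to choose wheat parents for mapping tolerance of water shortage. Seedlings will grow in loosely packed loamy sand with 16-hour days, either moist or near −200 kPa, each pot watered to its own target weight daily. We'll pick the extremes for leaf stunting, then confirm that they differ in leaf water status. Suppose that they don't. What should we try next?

Best answer: Most people would blame bigger plants for drying their pots further, but your pot-by-pot watering largely covers that.

I'd look at how the stress is delivered. You alter the material around the organism, and materials seldom change one property at a time. If a second property also slows growth, selecting extremes can select for sensitivity to that one.

Here the second property is soil strength. Impeded roots restrain the shoot, probably by signalling, so your parents could differ in stunting without differing in water relations. You might spend years mapping a mechanical response.

Even loose loamy sand can harden from about 0.3 to 1 MPa by −200 kPa, and 0.75 MPa reduces wheat leaf length and tillering with water freely available. Before crossing, probe wet and dry pots with a 2 mm, 30° cone penetrometer. Then grow the candidates in sand columns standing in nutrient solution, with the water table 30 cm down. Load half with about 17 kg on a 14 cm disc, and give the rest foam dummies. Compare stressed-to-control leaf length ratios with those from the pots. If the same lines suffer most, treat them as probably contrasting in impedance sensitivity.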